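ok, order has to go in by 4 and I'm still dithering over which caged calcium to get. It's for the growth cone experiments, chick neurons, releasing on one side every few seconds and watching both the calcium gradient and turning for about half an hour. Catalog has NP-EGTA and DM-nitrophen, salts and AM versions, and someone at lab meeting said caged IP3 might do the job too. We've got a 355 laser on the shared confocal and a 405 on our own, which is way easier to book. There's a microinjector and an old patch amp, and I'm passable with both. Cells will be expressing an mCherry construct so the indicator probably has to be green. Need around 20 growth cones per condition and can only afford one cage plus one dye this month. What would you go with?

Order NP-EGTA AM and Fluo-4 AM, and book the 355 confocal. NP-EGTA is established for growth cone turning in chick neurons, and AM loading makes 20 per condition realistic. Fluo-4 also separates well from mCherry.

Your 405 won't uncage NP-EGTA usefully and is inefficient with DM-nitrophen, which also binds magnesium and so is a poor choice in intact cells. Caged IP3 is better if your question is about store release, but the usual versions still need UV. Injecting the salts gives better control of concentration, though it's slow and costs you cells, so keep that as next month's fallback.

Start with about 2 µM of each AM ester and 0.02% Pluronic for 30 minutes at 37°C, then wash and wait 20 to 30 minutes. Check that you have Pluronic and dry DMSO before ordering. Freeze small aliquots and keep loaded cells under dim or yellow light. If growth cones stall, reduce loading first, since both compounds buffer calcium.

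Put a spot 1 to 2 µm wide on one side and pulse every three seconds, moving it as the growth cone advances. Start at low power with pulses of a few milliseconds, and increase until you get a repeatable local rise without filopodial collapse. Image calcium in short, fast bursts at the start, middle and end, because the gradient is brief and continuous imaging is damaging. A frame every 30 to 60 seconds is enough for turning. If your mCherry is freely cytosolic, ratioing against it helps correct for thickness.

Include flashed cells with dye but no cage, to catch effects of the UV itself. Keep the substrate constant too, since the same calcium signal can attract on L1 or N-cadherin and repel on laminin.

Allow roughly 20 confocal hours per condition, including failures. You can save shared time by working out loading and healthy outgrowth on your own scope first.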